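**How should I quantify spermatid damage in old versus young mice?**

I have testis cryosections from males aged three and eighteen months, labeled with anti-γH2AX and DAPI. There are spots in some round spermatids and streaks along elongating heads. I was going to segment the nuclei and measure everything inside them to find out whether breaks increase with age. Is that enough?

These images arise when light from bound antibody, wherever it sits, is blurred by the optics and recorded as pixels. The acrosome hugs the nucleus so closely that its light can fall inside your segmentation. If anti-γH2AX cross-reacts there, differences in staging or acrosome shape could masquerade as aging.

That cross-reaction has not been established, and round spermatids show the signal in some hands but not others. Your most useful move is therefore to look for it directly. Leaving out the primary abolishes wanted and unwanted binding alike, while glowing sex bodies say nothing about additional targets.

Restain with peanut agglutinin, at about 5 µg/mL, as a third channel. Choose spectrally distant fluorophores, scan sequentially and run single-stain slides. Use confocal z-steps of about 0.3 µm, and work from slices and orthogonal views, as flattening superimposes acrosome and DNA.

Next, go through all stages in normal young testis, especially VIII and X–XI. Does γH2AX copy the granule, cap or ridge? At stages where it does, your scoring region is DAPI minus the acrosome mask dilated by measured blur, allowing more in z. At all others, retain the complete DAPI mask.

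A positive round spermatid needs a focus within that region. Try twice nucleoplasmic background over two planes, then tune this on untreated and irradiated tissue. Mark cells unscorable when the signals cannot be separated. For elongating heads, take the region's mean intensity minus background and compare equivalent steps. Your streaks could well be real, because γH2AX accompanies remodeling around steps 9–12.

Validate any masking by recalculating each mouse with no mask and a wider margin, listing excluded volume and unscorable cells for both ages. An age effect that masking erases may be acrosomal. With or without masks, back up surviving differences using an independent γH2AX antibody and TUNEL or comet. If you can get H2AX-null sections, whatever still stains is nonspecific.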